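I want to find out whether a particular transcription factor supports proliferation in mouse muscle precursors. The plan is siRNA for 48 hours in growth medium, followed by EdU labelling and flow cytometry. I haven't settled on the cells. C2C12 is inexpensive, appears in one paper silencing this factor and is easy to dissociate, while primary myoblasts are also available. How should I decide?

Notice that a single functional paper is your whole basis for thinking that either culture makes the factor. Knockdowns can look convincing with hardly any target, since fold changes conceal the baseline and an antibody may recognise something else. If C2C12 has only a trace, unchanged EdU labelling would wrongly suggest that muscle precursors can do without the factor, and reduced labelling would probably be off-target.

Human A549 cells illustrate the danger. They have a published KLF8 knockdown, yet untreated they contain almost no KLF8 mRNA, making them a poor model for it. That is only grounds for checking your factor, whose abundance I don't know.

Download growth-medium controls for both cell types from several RNA-seq studies that had no interest in your gene. Express it in parts per million of the protein-coding total, and compare it with the housekeeping gene Tbp in each sample. Values consistently below one, with Tbp well detected, mean that it is probably unexpressed. Confirm the better candidate in your own cultures, using raw qPCR Ct values and a validated antibody, and schedule transfections only once expression is clear.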